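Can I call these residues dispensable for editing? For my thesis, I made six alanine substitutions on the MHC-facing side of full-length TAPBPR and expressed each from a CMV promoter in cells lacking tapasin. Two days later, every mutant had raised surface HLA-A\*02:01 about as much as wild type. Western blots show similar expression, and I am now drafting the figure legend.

Not yet. Even TN6, which loses binding to folded MHC-I, rescues when it retains TAPBPR's own membrane anchor and tail, probably by assisting nascent molecules inside the cell. Your mutants might do likewise.

Put their luminal domains on the HLA-G transmembrane domain, which allows surface delivery, and make matching wild-type and TN6 fusions. Normalize fluorescence as (mutant − empty vector)/(wild type − empty vector). TN6 should now fall near zero, but check, since this is established in only one cell line. If it does, use rescue as an editing proxy and confirm with purified proteins.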